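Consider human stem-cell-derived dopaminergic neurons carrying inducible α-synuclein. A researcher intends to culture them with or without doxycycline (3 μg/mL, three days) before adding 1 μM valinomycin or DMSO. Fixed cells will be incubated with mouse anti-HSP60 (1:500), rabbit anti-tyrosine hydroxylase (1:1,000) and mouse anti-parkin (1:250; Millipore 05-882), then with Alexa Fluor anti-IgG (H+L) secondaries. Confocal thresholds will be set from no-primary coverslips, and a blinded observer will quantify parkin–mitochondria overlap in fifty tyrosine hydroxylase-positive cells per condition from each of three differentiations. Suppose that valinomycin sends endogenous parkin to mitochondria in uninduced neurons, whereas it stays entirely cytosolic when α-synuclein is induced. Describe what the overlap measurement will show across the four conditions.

The microscope detects fluorescent secondary antibodies, so separating parkin from mitochondria depends on those secondaries distinguishing the primaries. Here, anti-HSP60 and anti-parkin are both mouse antibodies. An anti-mouse IgG (H+L) secondary will bind both, even if their subclasses differ. With two anti-mouse colours, each channel will contain both proteins, and with only one there will be no separate channels to compare. Rabbit anti-tyrosine hydroxylase will still identify the neurons correctly.

The size of the problem is clearest in a cell with no mitochondrial parkin at all. HSP60 is abundant and concentrated in mitochondria, whereas endogenous parkin is comparatively scarce and diffuse. The supposed parkin channel will therefore still show bright mitochondria, and any detectable cytosolic parkin will also appear in the supposed HSP60 channel. Real recruitment would add little to an overlap already near its ceiling. No-primary coverslips will look clean because the error requires primary antibody, so thresholds based on them cannot remove it.

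The parkin antibody could also recognise something else on depolarised mitochondria. Nothing given points to this, however, and such binding would have to rival the HSP60 signal to affect the outcome. Even a perfectly specific parkin antibody would give false overlap in this design.

The measurement will show high, similar overlap in all four conditions, including both DMSO groups. Valinomycin may turn the mitochondrial network into doubly labelled puncta, but it will do so with or without induction, concealing the true block by α-synuclein. The remedy is to use three host species, such as mouse anti-parkin, rabbit anti-HSP60 and chicken anti-tyrosine hydroxylase, with cross-adsorbed secondaries. Omitting only anti-parkin should then leave its channel dark, and overlap should rise only in uninduced neurons given valinomycin.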